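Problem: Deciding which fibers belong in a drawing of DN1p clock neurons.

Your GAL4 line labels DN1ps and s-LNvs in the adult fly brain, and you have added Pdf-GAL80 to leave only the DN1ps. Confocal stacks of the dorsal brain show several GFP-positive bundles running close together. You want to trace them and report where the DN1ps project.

Remedy: Treat the s-LNvs as labeled until you see otherwise. GAL80 can fail in a whole group that expresses its namesake gene, so tracing everything could give DN1ps their neighbors' branches.

Counterstain for PER and PDF, image the whole brain, and identify every GFP-positive soma. Drop a parent-driver cell type only when it lacks GFP. If s-LNvs persist, first trace their PDF-positive tract up from the accessory medulla. Provisionally assign the remaining fibers to DN1ps, leaving inseparable overlaps unassigned. Confirm the branches and endpoints with an independent, narrower driver, checked in the same way.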